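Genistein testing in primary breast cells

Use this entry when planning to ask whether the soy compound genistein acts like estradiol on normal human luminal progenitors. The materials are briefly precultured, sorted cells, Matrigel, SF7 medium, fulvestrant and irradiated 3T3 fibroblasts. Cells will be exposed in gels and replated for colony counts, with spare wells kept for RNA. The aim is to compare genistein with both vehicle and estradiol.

Colony-forming frequency in these gels responds to feeders as well as to hormone. Feeders alone nearly double it, after which estradiol adds only a little, while in dense gels without feeders estradiol roughly doubles it. Routine co-culture would therefore leave genistein with a feeble positive control.

Why do feeders raise the baseline? The mechanism isn't established, but the decision to omit them doesn't depend on knowing it.

1. Polymerize 50 µL of phenol red-free, growth factor-reduced Matrigel per well of a 96-well plate and seed 50,000 progenitors alone. At this density, precultured cells hold their starting frequency for two weeks without added estradiol.
2. Establish the cultures for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract.
3. Change to phenol red-free SF7 for seven days with ethanol vehicle, 10 nM estradiol, or estradiol plus 500 nM fulvestrant. This receptor antagonist abolishes estradiol's gain. Run genistein alongside, with matched solvent.
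4. Dissociate the gels and score colonies per epithelial cell plated in identical assays. Feeders belong in this step, because treatment is over.
5. Move spare gels to estrogen-depleted medium for 48 hours, then treat. Measure PGR, GREB1, H19 and ESR1 at 24 hours, and consider day seven. This is a starting panel whose performance in feeder-free gels isn't established. Estradiol usually induces PGR in normal breast cultures, but flat PGR and TFF1 alone don't justify discarding one, since other genes may still respond.
6. Because results differ between labs, divide one sort between gels with and without 200,000 feeders, each receiving vehicle or estradiol. Match progenitor numbers so that density cannot explain a difference. A raised vehicle baseline and reduced fold change with feeders indicate masking.

Judge genistein against estradiol in the densely seeded gels that contain only progenitors.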